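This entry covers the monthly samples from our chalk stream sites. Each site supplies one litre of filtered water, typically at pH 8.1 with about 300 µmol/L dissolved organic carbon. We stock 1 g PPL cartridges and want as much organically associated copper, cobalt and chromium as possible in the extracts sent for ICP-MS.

1. Bring the filtrate to pH 2 with trace-metal-grade HCl. At stream pH, charged ligands carry their metals into the waste.
2. Condition with methanol, then 0.01 M HCl, and load slowly. Retaining about four times the organic matter outweighs acid dissociation, giving roughly twice the copper, four times the cobalt and tens of times the chromium.
3. Label results "PPL-extractable at pH 2", because native complexes may have changed.
4. Reconsider step 1 for brackish samples, because copper and nickel stop benefiting by mid-estuarine salinity.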